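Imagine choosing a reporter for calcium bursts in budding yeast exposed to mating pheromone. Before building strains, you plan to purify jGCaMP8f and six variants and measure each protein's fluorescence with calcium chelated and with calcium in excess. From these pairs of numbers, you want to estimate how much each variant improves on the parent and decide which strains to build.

Call the calcium-free reading F₀ and the saturated reading Fₛ. The range is R = Fₛ/F₀, so anything that brightens the empty sensor reduces it.

Magnesium does this to purified jGCaMP8f without altering Fₛ. If it multiplies F₀ by b, the range becomes R/b. A variant's advantage, A = R(variant)/R(parent), then becomes:

A with magnesium = A without magnesium × b(parent)/b(variant).

In 2 mM MgCl₂, b is roughly 4 for jGCaMP8f, similar for L27A, and much smaller for F366H and F366A. A conventional magnesium-free screen misses the final factor. It can get the order about right yet make a useful variant look negligible. Since cytosol contains magnesium, measure with it present:

1. Bring all proteins to the same concentration, 0.5–1 μM, in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, at pH 7.5 and 20°C.
2. Record F₀, saturate with CaCl₂ at unchanged pH, and record Fₛ.
3. Shortlist by R, but inspect Fₛ too. F366H has less than half its parent's brightness.

These values of b are not established for other variants or yeast cytosolic conditions. To check yours, divide each protein between two tubes of EGTA buffer at your target pH and temperature. Add about 1 mM free Mg²⁺ to one and KCl of equal ionic strength to the other, and measure R in triplicate. If any A moves beyond scatter, use the magnesium shortlist regardless of order. If none does, keep your existing shortlist.

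The equation concerns range only. It says nothing about affinity or kinetics, does not establish why F366H does better in some cells, and cannot predict every cell type. So express the finalists, the parent and an established sensor in yeast. Compare them with pheromone, plus 2–10 μM ionomycin if the cells respond to it, and adopt the one that shows the bursts best.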